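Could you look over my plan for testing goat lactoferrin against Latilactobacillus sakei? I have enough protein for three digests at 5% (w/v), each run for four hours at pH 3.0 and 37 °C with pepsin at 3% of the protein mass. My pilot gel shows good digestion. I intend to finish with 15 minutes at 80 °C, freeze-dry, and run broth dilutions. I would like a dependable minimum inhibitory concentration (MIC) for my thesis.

Change how you finish: gradually add 1 M NaOH, stirring until the pH stays at 8.0, then freeze-dry everything. This inactivates pepsin without heating, which can raise a digest's MIC around twentyfold. Although lactoferricin withstands heat, your activity may come from other fragments.

Evidence for that size is limited, so heat half of each digest for comparison, matching final pH and salt. If the heated MIC is consistently at least four times the unheated MIC, suspect real loss. A single twofold step is within noise. Use the unheated MIC in your thesis.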